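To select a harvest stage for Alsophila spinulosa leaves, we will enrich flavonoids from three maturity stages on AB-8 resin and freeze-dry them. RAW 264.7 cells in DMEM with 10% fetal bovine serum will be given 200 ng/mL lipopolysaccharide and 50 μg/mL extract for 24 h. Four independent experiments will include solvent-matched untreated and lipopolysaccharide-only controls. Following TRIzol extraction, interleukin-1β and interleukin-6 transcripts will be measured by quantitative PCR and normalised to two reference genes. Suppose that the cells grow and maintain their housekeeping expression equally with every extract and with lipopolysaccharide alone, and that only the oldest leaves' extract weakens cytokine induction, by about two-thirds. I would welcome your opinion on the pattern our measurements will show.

The straightforward expectation is that only the oldest leaves' extract will lower the normalised cytokine signals. Lipopolysaccharide alone should raise interleukin-1β and interleukin-6 transcripts far above the untreated control, and the two younger extracts should leave them near that induced level. With the oldest extract, both should fall to about one-third of it. At near-ideal amplification efficiency, this corresponds to threshold cycles about 1.6 cycles later, with the reference genes unchanged.

Toxicity could undo that reading, since a concentrated plant fraction at 50 μg/mL might reduce cytokine expression simply by injuring the cells. To account for a two-thirds fall, however, the injury would have to be substantial, and over 24 h it would show up as poorer growth or reduced housekeeping expression. You specify that both match lipopolysaccharide alone for every extract, which is the appropriate comparison because lipopolysaccharide itself can slow these cells. Normalising to two reference genes also corrects for modest differences in cell number or RNA recovery. Dying cells therefore do not explain the decrease.

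The straightforward reading holds. Across the four experiments, expect low expression in untreated cells, similarly strong induction with lipopolysaccharide alone and with either younger extract, and about one-third of that induction with the oldest extract, still well above baseline. This reflects a real dampening of the inflammatory transcript response and makes the oldest leaves the harvest stage to choose on this measure.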